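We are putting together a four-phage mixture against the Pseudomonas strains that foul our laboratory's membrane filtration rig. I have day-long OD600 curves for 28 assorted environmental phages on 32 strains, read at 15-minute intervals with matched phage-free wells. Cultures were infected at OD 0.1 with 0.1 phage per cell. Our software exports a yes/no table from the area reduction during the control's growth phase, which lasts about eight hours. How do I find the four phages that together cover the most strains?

Rebuild the yes/no table first, because the best combination depends on it. Your export sees only the first eight hours. Certain phages lyse cultures after the control is already stationary, and these receive a "no" even on strains they eventually clear. No selection algorithm can recover coverage that is missing from its input.

1. Return to the raw readings and integrate each curve from infection to 24 hours. Divide each infected area by the area of its matched phage-free well.
2. Enter "yes" where the ratio is less than 0.8. This threshold is provisional, so verify that ordinary scatter among controls cannot reach it.
3. Make a second table holding the time at which each running area ratio first passes below 0.8. This records speed without letting it decide coverage.
4. View the curves for entries that differ from the export, and note whether they show delayed lysis or an early crash and recovery. Delayed lysis is known from just a few related jumbo phages, so this is how you learn whether it affects your collection. Try a longer incubation if wells are still losing density relative to controls at the end.
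5. Sequence promising phages now and drop the temperate ones.
6. For every set of four, count the strains with at least one "yes". There are at most 20,475 sets, so a script can check them all. Keep slow phages that add strains, and use speed only to break ties.
7. Validate the hits behind the leading sets by plating dilutions of purified phage, as crude lysate can inhibit bacteria by other means. Softer top agar, at 0.3%, can expose jumbo plaques. For uncovered strains, plate the other phages too, since broth can miss siphoviruses and those with turbid plaques.

The result predicts coverage from single phages, so test the actual mixture on the strains and then in the rig.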